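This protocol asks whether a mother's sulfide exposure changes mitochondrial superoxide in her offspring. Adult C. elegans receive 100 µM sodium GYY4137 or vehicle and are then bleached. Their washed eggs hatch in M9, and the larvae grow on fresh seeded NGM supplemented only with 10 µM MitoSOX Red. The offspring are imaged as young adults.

Most people would compare the groups' fluorescence directly, and that is right here. GYY4137 can quench MitoSOX when they share a plate, but only the mothers' plates contained donor.

1. Stain both groups of offspring in darkness as planned, since their probe supply is identical.
2. Transfer them to dye-free seeded plates for one hour to clear the gut.
3. Measure terminal pharyngeal bulbs at fixed settings so that raw intensities are comparable.
4. Interpret differences alongside membrane potential, as usual, because it affects dye uptake.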